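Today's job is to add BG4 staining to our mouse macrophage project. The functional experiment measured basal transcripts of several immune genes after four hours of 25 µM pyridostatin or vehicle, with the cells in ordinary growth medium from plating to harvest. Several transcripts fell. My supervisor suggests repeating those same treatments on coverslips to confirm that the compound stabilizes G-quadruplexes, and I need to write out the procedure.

Is there any reason not to copy the functional conditions? There would be if the cells received LPS with the ligand or before it. That can erase the rise in BG4 signal, even though co-treatment still suppresses cytokines, and I would then need a separate unstimulated comparison. But our experiment measured basal expression in ordinary medium. It already compares ligand alone with vehicle, so my supervisor's plan is right and I will follow it.

1. I will seed the same macrophage line on coverslips, matching the density and medium used for the transcript measurements.
2. I will apply 25 µM pyridostatin or an equal volume of vehicle for four hours, and confirm in parallel wells that the cells remain viable.
3. I will fix, permeabilize and stain both groups together, using BG4 and a DNA counterstain. One coverslip without BG4 will show me the background from the detection antibodies.
4. I will collect images at fixed settings that avoid saturation, outline nuclei from the counterstain, and extract the BG4 intensity of each.
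5. I will do this on three independent occasions and divide each day's pyridostatin mean by that day's vehicle mean. The experiments are my replicates, however many nuclei I count.

If the ratio comes out reliably above one, I will report that the compound stabilizes G-quadruplexes under the conditions of our expression assay. If it stays near one, I will check the antibody and compound stock in the normal way, and report no detectable increase if both are sound.

A positive stain will not tell me that stabilization is what lowered the transcripts, so I will keep that claim out of the legend. Should we later lengthen the exposure, I will add a DNA damage check. For now, the two treatment groups are enough, and I can book the microscope.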